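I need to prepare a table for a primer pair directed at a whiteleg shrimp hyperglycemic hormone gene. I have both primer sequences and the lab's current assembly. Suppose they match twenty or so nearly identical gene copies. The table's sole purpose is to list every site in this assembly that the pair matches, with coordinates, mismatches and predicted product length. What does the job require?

A pile of near-identical hormone genes in this species reminds me of its integrated nimavirus. That virus is present in multiple copies and carries host-like genes that appear to boost the hormone family's count. If I were claiming that the shrimp had duplicated its own gene, I would have to identify the repeated block around each copy and separate out the viral ones.

But this table only records where two primers match. A site matches whatever its origin, and dropping one for lying inside a virus would make the table wrong. A similarity search is enough.

I'll search both primers against the entire assembly with settings suited to short queries, making sure the hit limit doesn't truncate the results. Then I'll pair hits that face each other on the same contig within an amplifiable distance. For each pair I'll record the contig, coordinates, strand, mismatch positions and product length, whether or not a gene is annotated there. Every matching site goes in, and I'll send the table under the heading "Primer matches in this assembly".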